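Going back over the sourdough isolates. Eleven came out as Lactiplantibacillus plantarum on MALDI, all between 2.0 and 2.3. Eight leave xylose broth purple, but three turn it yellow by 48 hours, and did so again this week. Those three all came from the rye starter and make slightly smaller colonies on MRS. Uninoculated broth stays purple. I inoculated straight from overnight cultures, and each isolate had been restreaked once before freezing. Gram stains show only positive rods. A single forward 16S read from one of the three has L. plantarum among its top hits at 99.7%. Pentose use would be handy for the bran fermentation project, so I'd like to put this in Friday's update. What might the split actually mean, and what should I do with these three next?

My best bet is that the three are Lactiplantibacillus pentosus. It typically ferments xylose, while L. plantarum usually doesn't, and neither routine MALDI nor 16S separates them reliably. They could also be unusual xylose-positive L. plantarum. Less likely is a second rod, such as Levilactobacillus brevis, surviving the single restreak.

- Restreak twice and retest three to five colonies from each. If all stay positive, a mixture is unlikely. If they split, identify and refreeze the purified types.
- Use washed cells in that test, with a sugar-free broth control and one of the eight negatives. This excludes acid or glucose carried over from the overnight culture.
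- Run the recA multiplex PCR that distinguishes L. plantarum, L. pentosus and L. paraplantarum, or sequence pheS. Glycerol fermentation would also support L. pentosus. If it's still unclear, sequence one genome and compare it with the type strains.

Since all three came from one starter, they may be a single strain, so take just one forward initially. Test it in bran extract and measure xylose consumption, because glucose can repress xylose use. Most bran xylose is also bound in arabinoxylan, so you may need a xylanase.

For Friday, I'd write: "Three of eleven L. plantarum group isolates, all from rye, reproducibly acidified xylose broth. They may be L. pentosus, with purity and species confirmation pending."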